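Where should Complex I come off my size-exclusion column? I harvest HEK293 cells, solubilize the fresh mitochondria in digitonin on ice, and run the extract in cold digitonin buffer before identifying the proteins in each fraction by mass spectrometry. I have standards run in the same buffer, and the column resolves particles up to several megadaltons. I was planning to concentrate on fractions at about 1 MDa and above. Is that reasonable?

Use the assembled size to choose your window from the calibration, just as you planned. Mammalian Complex I is about 1 MDa, and bound detergent and lipid add to its apparent size. Digitonin also preserves its associations with Complexes III and IV, so include the earlier fractions where those supercomplexes run.

Assembled size can mislead when cells are fixed with formaldehyde and then extracted in SDS. In that experiment only covalent links keep subunits together, and Complex I, which projects into the matrix, can emerge largely as monomers. Your extraction and separation both use cold digitonin. The ordinary contacts between subunits remain, so the outcome does not depend on crosslinking.

Go ahead with the usual analysis. Plot the logarithm of each standard's mass against elution volume, collect generously around your window, and overlay the profiles of subunits from both arms of the enzyme. A shared peak at the expected size supports an intact complex. Smaller peaks containing only some subunits may be assembly intermediates or fragments produced during handling.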